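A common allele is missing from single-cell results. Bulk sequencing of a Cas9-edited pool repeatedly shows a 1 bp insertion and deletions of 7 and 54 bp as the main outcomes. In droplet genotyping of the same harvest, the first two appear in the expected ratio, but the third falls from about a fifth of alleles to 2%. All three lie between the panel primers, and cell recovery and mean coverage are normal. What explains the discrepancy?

Most likely, the single-cell assay is undercounting the 54 bp deletion. Deletions over roughly 40 bp can drop out of short amplicons even with intact primer sites, and the correct ratio of the two small indels fits a size-dependent loss. The shortened product may be recovered too poorly to pass typical per-cell filters of ten reads and a 20% allele fraction, or its reads may fail in analysis. Affected cells are then reported as homozygous for their other allele, as wild type or as missing, with little effect on mean coverage.

Which step loses it is uncertain. The quickest test is to search the raw single-cell FASTQ files for a 20 to 30 base sequence spanning the deletion junction, in both orientations, and compare its count with the equivalent counts for the other alleles.

If the junction is scarce in the raw reads, suspect loss during library preparation, which reanalysis can't repair. Subtract 54 bp from the amplicon length and treat a product below roughly 170 bp as suspect, since panels normally span about 190 to 295 bp. Check for low target depth in uncalled cells too. Bead cleanup is one possible culprit, so try remaking the library with a higher bead ratio if you kept material from before that step. Otherwise, redesign a longer amplicon with the cut well inside the reads. Neither fix is assured, so compare indel lengths with bulk again afterward.

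If the junction makes up about a fifth, the chemistry worked. Reads spanning a long gap are often soft-clipped or discarded, particularly when little sequence remains on one side. Follow those reads through trimming, alignment and filtering to see where they disappear. Then recall genotypes per barcode with an editing-aware tool such as CRISPResso2, or align against references that explicitly include the deletion allele. In that case, no new run is needed.

Less likely, bulk PCR is exaggerating the deletion because shorter products can amplify better in that assay. That bias would be reproducible, but it rarely explains a tenfold difference. A junction-specific ddPCR assay on DNA from the same harvest provides an independent frequency if the question remains open.

Until this is resolved, treat the single-cell editing rate as a likely underestimate and the zygosity calls as unreliable, since the missing allele inflates apparent homozygotes. Also score it separately once recovered: 54 bp is in frame, so within coding sequence it may leave a functional protein.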